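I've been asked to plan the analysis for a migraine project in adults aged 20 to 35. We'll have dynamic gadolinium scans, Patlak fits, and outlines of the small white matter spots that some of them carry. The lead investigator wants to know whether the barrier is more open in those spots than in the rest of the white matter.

I can't answer that from slopes alone, since they fold vessel surface in with permeability. In elderly people from the general population, scanned at 3 T, steeper slopes go with higher plasma volume (vp). That isn't established at our participants' age, and labs don't all find the same directions, so I'll plot both quantities for spots, rims and normal-appearing tissue first.

Why would they move together? Regions with more plasma might have more vessel surface. Error shared within a single fit could also link them. I needn't choose, because neither explanation makes vp a measure of surface. Wide vessels hold more plasma for their wall area, so adjusting could swallow a real permeability change.

I'll take reference tissue at each spot's depth between cortex and ventricles. Then I'll model slope by tissue type with participant as a random effect, and repeat with regional vp added and nothing else changed. If the difference shifts materially, I'll say the conclusion depends on adjustment.

The investigator will get vp and both contrasts, with any steeper slope described as more leakage per unit of tissue.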